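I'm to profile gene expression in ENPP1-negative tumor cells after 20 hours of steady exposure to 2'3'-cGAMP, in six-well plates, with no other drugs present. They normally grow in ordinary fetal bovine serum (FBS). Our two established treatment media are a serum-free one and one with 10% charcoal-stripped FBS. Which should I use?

My instinct is to judge the stripped serum by what it was made from. But a processed material can keep most of its protein without keeping every activity, so I need to ask about the one enzyme that matters.

Here that is ENPP1, which destroys cGAMP in ordinary FBS. If I assume it survives stripping, I'll go serum-free, and may fill my profiles with starvation responses for nothing.

In fact, commercial stripped FBS can lack this activity, for unknown reasons. Since my cells supply no ENPP1, most of the dose should last the night. I'll take the stripped medium, and wash off the growth medium first. The evidence covers only one product, so I'll test our lot beforehand in cell-free wells with 100 ng/mL cGAMP, sampling at zero and 20 hours. If recovery is nearly complete, I'll treat the cells.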